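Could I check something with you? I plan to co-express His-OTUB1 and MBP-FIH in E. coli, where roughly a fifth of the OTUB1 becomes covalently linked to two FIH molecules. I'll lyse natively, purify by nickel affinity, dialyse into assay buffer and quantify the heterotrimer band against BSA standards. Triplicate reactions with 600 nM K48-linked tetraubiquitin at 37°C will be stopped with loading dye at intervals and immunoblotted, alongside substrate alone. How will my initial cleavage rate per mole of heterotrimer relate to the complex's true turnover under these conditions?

Let's start with what sticks to the nickel. The His tag is on OTUB1, so we capture it whether or not it is linked to FIH. With a fifth linked and similar recovery, we get roughly four free OTUB1 molecules per heterotrimer, and dialysis keeps both. Free OTUB1 cleaves K48 chains, so our numerator counts both enzymes while our denominator counts only one. The substrate-only control cannot reveal this.

How big is the error? At 600 nM we are probably well below substrate saturation, so the contributions roughly add. Our apparent turnover is the complex's true turnover plus four times that of free OTUB1. If they are equally active, we read fivefold too high. If the complex is a tenth as active, we read about fortyfold too high. Even a dead complex would show convincing cleavage. To keep the error under 20%, the complex would have to be twenty times more active than free enzyme, which we have no reason to expect.

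So your rate will overestimate the true turnover, probably by about fivefold or more, and cannot by itself show that the complex is active. We should add an amylose step to select for MBP-FIH, then size exclusion to separate the roughly 200 kDa complex from free OTUB1 at just over 30 kDa. Because OTUB1 can also bind FIH noncovalently, we should measure any remaining unlinked OTUB1 on a denaturing immunoblot and assay that amount alongside. Only cleavage above that background can be credited to the heterotrimer.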